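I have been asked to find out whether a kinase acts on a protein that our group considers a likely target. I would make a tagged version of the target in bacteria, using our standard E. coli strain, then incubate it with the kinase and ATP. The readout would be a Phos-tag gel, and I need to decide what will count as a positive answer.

The obvious move is to call any slow band a positive, but substrates can come out of E. coli carrying phosphate, even with no kinase domain.

I'll compare my purified protein with and without alkaline phosphatase on the gel. A single unmoved band would persuade me to skip treatment. If a slow band collapses, I'll treat the batch to increase the unphosphorylated form and then remove the enzyme. I'll allow for leftover phosphate unless my time-zero lane shows no shift. Only a kinase-dependent increase over that lane will count as a yes.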